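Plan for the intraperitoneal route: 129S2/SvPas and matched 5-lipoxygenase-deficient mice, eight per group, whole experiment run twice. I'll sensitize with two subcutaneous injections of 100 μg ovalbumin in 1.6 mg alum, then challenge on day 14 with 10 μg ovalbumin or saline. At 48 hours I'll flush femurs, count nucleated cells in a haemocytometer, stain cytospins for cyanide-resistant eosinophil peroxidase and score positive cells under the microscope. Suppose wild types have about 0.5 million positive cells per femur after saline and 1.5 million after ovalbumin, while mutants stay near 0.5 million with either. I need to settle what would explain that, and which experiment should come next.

Cyanide suppresses myeloperoxidase while sparing eosinophil peroxidase, so the stain marks eosinophils and their granulated precursors. The positive fraction multiplied by the nucleated count gives cells per femur. Could scoring by eye produce this difference? In a femur of roughly 15 million cells, I would have to mistake about 3% for 10%, consistently across eight mice per group and two runs. Positive cells are distinctly stained, and a few borderline calls cannot do that.

The result would mean that 5-lipoxygenase is needed for the allergen-driven rise in marrow eosinophils but dispensable for baseline numbers. The likeliest explanation is that challenge generates leukotrienes, particularly cysteinyl leukotrienes, which enhance IL-5-driven eosinophil production.

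Next I'll sensitize wild types as before, give montelukast or vehicle just before ovalbumin or saline challenge, and count at 48 hours. Losing the rise would implicate CysLT1 signalling at challenge, after normal sensitization. If the rise persists with adequate blockade, I'll turn to leukotriene B4 or a requirement during sensitization.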